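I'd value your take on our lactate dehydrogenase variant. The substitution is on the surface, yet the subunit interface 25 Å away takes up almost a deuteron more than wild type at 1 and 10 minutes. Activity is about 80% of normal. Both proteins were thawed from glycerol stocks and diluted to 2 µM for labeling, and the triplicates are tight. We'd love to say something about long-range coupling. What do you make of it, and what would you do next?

My first suspicion is that the variant assembles less stably and is partly dissociated at 2 µM. That would expose the interface and could explain the lower activity, especially as assays usually run more dilute still. It would be a real effect of the substitution, but it wouldn't establish coupling within the intact tetramer.

The most useful next experiment is to repeat the 1 and 10 minute points for both proteins at roughly 0.5, 2 and 10 to 20 µM during labeling, keeping the injected amount similar. If the difference shrinks as concentration rises, dissociation is the likely explanation. SEC-MALS near the labeling concentration would provide an independent check, or mass photometry would quickly show whether the variant falls apart more readily at nanomolar concentrations.

The second possibility is a damaged fraction from storage or thawing. About 20% inactive protein could produce both observations, and tight triplicates from one stock wouldn't reveal it. Look at your existing spectra today for a second, more deuterated population, although slow dissociation can produce one too. Then gel filter both proteins into the same buffer and remeasure specific activity and exchange, ideally including an independent prep. This also removes unequal glycerol carryover, which is easy to overlook when stocks start at different concentrations.

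If the difference persists in fresh protein, is independent of concentration, and both proteins are fully assembled, you have a good case for long-range coupling. I'd then add 10 second and 1 hour points, look for smaller changes between the substitution and the interface, and measure kcat and Km. Labeling with NADH plus oxamate would show whether active-site binding suppresses the effect.

For now, you can say that the variant shows increased exchange at an interface 25 Å from the substitution. If dissociation proves responsible, a surface residue that influences assembly from that distance is still worth reporting.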